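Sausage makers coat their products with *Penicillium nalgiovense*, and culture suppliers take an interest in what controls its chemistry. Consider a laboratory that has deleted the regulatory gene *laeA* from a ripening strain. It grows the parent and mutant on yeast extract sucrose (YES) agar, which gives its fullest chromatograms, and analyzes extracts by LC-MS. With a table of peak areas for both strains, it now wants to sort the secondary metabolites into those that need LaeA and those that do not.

A specialist would notice that the only medium was selected for its yield. A medium that strongly favors production can also make a regulator unnecessary. In *Aspergillus niger*, asperrubrol, atromentin and JBIR86 require LaeA on Czapek yeast autolysate (CYA) agar, yet form without it on YES. CYA supports nearly as many compounds, so it is the better single medium for that species.

This knowledge rests on one laboratory lineage, and the mechanism is unknown, so the sausage mold needs its own pilot. Grow both strains side by side on CYA and YES, starting with seven days in darkness at 25 °C. Extract equal numbers of plugs and compare mutant with parent within each medium, looking for gains as well as losses. Continue with the medium on which the parent makes the compounds of interest and needs LaeA to do so.

Classify each metabolite separately for each medium. An unchanged peak means that LaeA is dispensable there, while a compound missing from both strains is untested. Confirm differences in a complemented strain.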